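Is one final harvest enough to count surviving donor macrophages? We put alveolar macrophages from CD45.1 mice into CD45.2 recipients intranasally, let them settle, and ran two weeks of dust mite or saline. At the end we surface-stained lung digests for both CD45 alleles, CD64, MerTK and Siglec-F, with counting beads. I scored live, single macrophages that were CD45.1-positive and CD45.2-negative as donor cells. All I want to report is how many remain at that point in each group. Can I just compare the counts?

Yes, that comparison answers your question.

The similar experiment that needs extra harvests is one that tracks residents with intranasal PKH26. That dye can turn up temporarily in dendritic cells during the challenge week, possibly through engulfment, while monocytes and granulocytes show nothing. Baseline, saline and final samples can then all look reassuring, so specificity has to be examined in allergic animals while challenges are under way.

Your cells are identified by an inherited surface marker, and you stained for both alleles. A host dendritic cell that swallows a donor macrophage still expresses its own CD45.2, which keeps it outside your donor gate. You have no transferable dye defining the population, and so no reason to spend mice looking for its uptake.

Use the beads to convert donor events into cells per lung, then compare the allergen and saline groups with each mouse as one observation. You can give the donor percentage too, remembering that host macrophage expansion can lower it without any donor loss. Describe the result as donor-derived cells present at the endpoint.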